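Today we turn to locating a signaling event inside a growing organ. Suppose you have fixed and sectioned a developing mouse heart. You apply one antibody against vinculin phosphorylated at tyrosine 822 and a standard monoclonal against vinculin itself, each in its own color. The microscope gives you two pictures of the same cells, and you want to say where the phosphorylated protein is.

Each picture forms only where an antibody can reach its epitope. Here, the "total" monoclonals V9131 and V4505 light up adhesions yet miss pY822, which mostly forms cytoplasmic dots. Changed folding might explain this, but that remains a hypothesis. If you demand both colors, you lose most of your answer.

So authenticate the dots by their absence in non-phosphorylatable Y822F hearts. Then find whole cells with alpha-actinin and junctions with N-cadherin, subtract background, and divide average junctional phospho-signal by average cytoplasmic phospho-signal. Remember that phospho-staining can lie outside total staining.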